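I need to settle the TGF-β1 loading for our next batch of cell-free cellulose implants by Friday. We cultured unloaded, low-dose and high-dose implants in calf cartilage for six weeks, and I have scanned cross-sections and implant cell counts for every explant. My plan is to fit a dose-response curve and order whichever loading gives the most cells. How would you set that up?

That curve could select the least protective dose. Cells apparently escape from eroding cartilage, so TGF-β1 may lower counts by preserving it.

First, blindly rescore those scans for articular erosion, from 0 (smooth) through 1 (outermost film lost) and 2 (moderate erosion) to 3 (surface gone). Plot counts against erosion, one point per explant. Compare doses both unadjusted and within grades, an unvalidated check that requires overlap.

Prefer doses adding cells without adding erosion, but don't reject one for low counts beside smoother cartilage. Findings differ between labs, so verify the relationship across several calves.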